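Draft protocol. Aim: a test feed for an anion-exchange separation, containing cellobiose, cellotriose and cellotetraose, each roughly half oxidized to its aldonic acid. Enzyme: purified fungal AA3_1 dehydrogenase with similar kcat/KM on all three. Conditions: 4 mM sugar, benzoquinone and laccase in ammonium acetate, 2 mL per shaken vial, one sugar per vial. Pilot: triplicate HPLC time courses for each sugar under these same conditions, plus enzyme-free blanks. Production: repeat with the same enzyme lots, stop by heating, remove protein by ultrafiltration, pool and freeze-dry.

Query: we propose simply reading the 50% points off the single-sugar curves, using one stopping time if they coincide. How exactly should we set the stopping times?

When does a single-sugar curve predict a production run? It does when both contain the same reaction. Would competition spoil that? In a mixture, the sugars would share the enzyme and the times could shift. Here each has its own vial, and pooling follows heating and protein removal. So they never compete.

Does similar kcat/KM guarantee equal times? No. At 4 mM the enzyme may be near saturation, where kcat matters more. But the pilot measures each time directly, so I don't need that guarantee.

Could oxygen supply, quinone recycling or enzyme decay bend the curves? Yes, but production uses the same volume, shaking and enzyme lots. Those effects are already in the data. Any chain cleavage by a contaminant would also appear there as shorter sugars.

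What about the lactone that forms first? It hydrolyzes to the acid, so the acid peak could lag behind oxidation. Reading the loss of parent sugar against the enzyme-free blank avoids that ambiguity. Could the reaction overshoot during heating? A 2 mL vial heats quickly, and the target is only roughly half, so I expect little harm.

I would go ahead as proposed, and I am fairly sure it will give the feed you want. For each sugar, plot the fraction remaining against time. Interpolate between the two samples that bracket 50% in each replicate, then average the three times. Use one common time if all three mean curves fall within your tolerance there, for which I would choose 45 to 55% conversion. Otherwise, stop each vial at its own sugar's time.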